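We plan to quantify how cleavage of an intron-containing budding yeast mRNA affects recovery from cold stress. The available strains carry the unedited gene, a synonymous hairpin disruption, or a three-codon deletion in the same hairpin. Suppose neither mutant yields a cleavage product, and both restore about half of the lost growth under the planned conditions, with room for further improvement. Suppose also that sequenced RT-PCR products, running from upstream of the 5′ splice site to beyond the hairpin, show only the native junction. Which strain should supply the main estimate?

The synonymous strain will supply it, since it preserves the protein sequence and agrees with the deletion.

A substitution downstream of a usable 5′ splice site can mislead if it introduces a processing signal of its own. That happens in budding yeast BDF2, where a synonymous hairpin edit creates a 3′ splice site that cells use, and rescues cells lacking BDF1 in 0.6 M NaCl less than a four-codon deletion does. The warning signs would be a gap between the alleles or a new junction.

Neither sign is present in the case supposed here. Two different edits give the same rescue, and because that rescue is clear but unsaturated, a growth ceiling is not hiding a difference. The RT-PCR covers the region where a new junction would appear. No further alleles are needed.

We will grow independent cultures of the synonymous and unedited strains in parallel, calculate the difference in growth rate, and give its confidence interval. The deletion will appear as supporting evidence, and we will report the synonymous strain's gain as the effect of blocking cleavage.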